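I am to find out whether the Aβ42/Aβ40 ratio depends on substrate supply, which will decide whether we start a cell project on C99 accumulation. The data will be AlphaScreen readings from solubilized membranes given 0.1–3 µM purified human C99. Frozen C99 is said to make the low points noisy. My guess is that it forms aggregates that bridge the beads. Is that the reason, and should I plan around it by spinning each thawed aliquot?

Bridging is possible, but it hasn't been demonstrated. Storage could instead leave less cleavable C99, pushing my weakest reactions toward the detection floor, and a spin wouldn't repair that. I can't treat a spun aliquot as a good aliquot.

I should plan around the behavior itself. Accounts from one assay like ours say that frozen C99 gives low-substrate scatter and disproportionate dilution, worsening with time at −80°C, especially past a week. Activity at saturation stays high, and synthetic standards don't reliably mimic the reactions, so my usual controls could look fine. Dividing one erratic reading by another could then suggest a ratio shift that isn't there. Fresh material is described as giving tight replicates and proportional dilution, which justifies a purification for every run.

I also need to allow for leftover C99, which competes with Aβ if the shared N-terminal antibody is limiting. I'll dilute it below 5 nM and put the same amount in the standards. At 3 µM, that means more than 600-fold. The scarcer Aβ42 could drop out of the linear range, about 0.25–20 nM for synthetic peptide. In that case I'll dilute less and determine the range again at the higher C99 level.

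Should I need frozen material, I'll first set up three 0.1 µM reactions plus inhibitor blanks. For each peptide, I'll read three twofold dilutions against their own C99-matched standards, staying in range even if C99 exceeds 5 nM. The replicates must agree, and the back-calculated concentrations must hold steady within replicate error. Passing earns provisional use, with one comparison against fresh C99 before I report anything. Failing rules the stock out.

If fresh substrate misbehaves too, I'll look at aging Aβ solutions and fading enzyme activity, both said to increase erratic readings.

I'll book the column for each assay morning and base the cell project decision on C99 used straight away.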